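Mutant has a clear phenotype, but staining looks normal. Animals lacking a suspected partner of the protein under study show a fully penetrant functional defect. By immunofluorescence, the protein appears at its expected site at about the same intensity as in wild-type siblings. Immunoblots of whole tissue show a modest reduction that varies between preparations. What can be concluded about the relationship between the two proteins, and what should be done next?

The partner is required for normal function, but the protein can reach its site without it. These data neither establish nor exclude an interaction, since a correctly placed protein can be inactive, and impaired transport can still fill the destination. The variable reduction could reflect mild destabilisation or sampling noise.

I would proceed in this order:

- Confirm antibody specificity in tissue lacking the protein, then compare siblings blind using unsaturated images.
- Score protein in transit separately. If wild-type cytoplasm is blank, your stain cannot reveal a loss there, so try tyramide amplification alongside it. Develop genotypes identically, with no-primary and protein-deficient controls. The signal is nonlinear, so avoid fold changes.
- Repeat blots on four to six animals per genotype, within the linear range and normalised to total protein.
- Measure the protein's activity directly, plus surface exposure if it is a membrane protein.
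- Test association by co-immunoprecipitation, and rescue by restoring the partner.

Association plus lost activity would suggest a regulatory subunit. If activity and transport are normal, use double mutants to help distinguish downstream from parallel action.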